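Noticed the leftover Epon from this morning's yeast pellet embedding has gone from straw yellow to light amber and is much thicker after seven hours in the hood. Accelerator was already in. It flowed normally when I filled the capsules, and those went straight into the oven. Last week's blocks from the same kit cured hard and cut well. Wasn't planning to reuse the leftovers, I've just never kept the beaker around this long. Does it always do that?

Yes, that's normal. Once the accelerator is in, Epon starts curing even at room temperature, and seven hours is enough for it to thicken noticeably and deepen from straw to amber, especially with DMP-30. It flowed properly when you filled the capsules and the kit worked last week, so there's no reason to worry about your yeast blocks.

Give them the usual cure, typically about 48 hours at 60 °C, and let them cool before judging hardness, since warm blocks feel slightly soft. If the beaker is disposable, put it in the oven too, as fully cured resin is safer and simpler to discard under your local waste rules.

If you ever want to save the extra, draw it into capped syringes straight after mixing and freeze it at −20 °C, where it keeps for a few weeks. Let each syringe reach room temperature before uncapping so that water doesn't condense into the resin.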